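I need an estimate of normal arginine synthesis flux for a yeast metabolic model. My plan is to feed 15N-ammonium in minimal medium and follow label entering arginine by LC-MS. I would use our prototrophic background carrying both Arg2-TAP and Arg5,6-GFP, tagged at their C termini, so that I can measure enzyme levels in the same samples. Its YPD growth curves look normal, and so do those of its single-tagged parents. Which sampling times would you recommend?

Assume this strain requires arginine until shown otherwise. Those individually tolerated tags can fail together, even though cleavage should spare the kinase that binds Arg2, and YPD masks the problem. Your "normal" flux could be nearly zero.

Wash the double, both parents and untagged cells, then spot tenfold dilutions from OD 0.5 on YPD and on minimal plates with and without 1 mM arginine. Test any mutant backgrounds separately, because tolerance varies. If only the double needs arginine, switch to separate single-tagged strains, since supplementing suppresses the flux you want. Then choose sampling times from a pilot labelling.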